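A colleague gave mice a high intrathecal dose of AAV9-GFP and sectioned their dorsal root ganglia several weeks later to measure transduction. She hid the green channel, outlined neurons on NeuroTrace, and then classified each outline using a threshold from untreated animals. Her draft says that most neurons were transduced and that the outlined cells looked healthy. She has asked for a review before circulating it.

After this kind of dosing, some intensely GFP-positive neurons can lack NeuroTrace staining, and other neurons may have been replaced by satellite cell nodules. Neither group gets outlined. Her percentage may therefore be low, and the healthy appearance of selected cells says little about toxicity.

She should keep her N outlines and P positives, then lay the outlines over unsaturated GFP images. Any unoutlined cell above her threshold with neuronal size, shape and a nucleus joins a separate tally, A. Doubtful profiles are listed apart. Each mouse then gets 100 × (P + A)/(N + A), shown next to its original value. This correction is reasoned but unvalidated, and the shift may be small.

The larger change could be to her claim about health. She should record tight clusters of small nuclei without counting them as neurons, and have neighboring hematoxylin and eosin sections graded blind, from normal, through increased mononuclear cells, to nodules replacing neurons. Lesions would make her result a percentage of surviving neurons. If the tissue is healthy and additions are negligible, her count stands.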